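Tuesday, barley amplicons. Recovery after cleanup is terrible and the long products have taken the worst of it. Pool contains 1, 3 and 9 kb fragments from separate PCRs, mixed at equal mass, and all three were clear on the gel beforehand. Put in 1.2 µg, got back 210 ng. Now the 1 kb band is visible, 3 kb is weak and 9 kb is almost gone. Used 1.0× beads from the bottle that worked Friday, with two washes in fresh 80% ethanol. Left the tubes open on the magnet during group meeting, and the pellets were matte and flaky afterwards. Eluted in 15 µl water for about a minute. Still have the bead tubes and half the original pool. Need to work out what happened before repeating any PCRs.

I most likely overdried the beads, then eluted too briefly. Matte, flaky pellets rehydrate slowly and long fragments come off last, which fits the gel. Much of the missing microgram should still be on the beads, so no new PCRs yet.

I'll add 30 µl of 10 mM Tris, pH 8 to 8.5, to the bead tubes, resuspend gently until no flakes remain, and incubate at 37 °C for 15 minutes, flicking occasionally. Then I'll Qubit the eluate and run it beside the first eluate and the original pool. If the 3 and 9 kb bands return, that settles it, and I can combine the eluates. If clumps persist, I'll soak them overnight at 4 °C.

If nothing comes off, poor binding from unmixed beads or a volume error is next, though that usually costs short fragments first. I'll test a small aliquot of the remaining pool with well mixed, room temperature beads at 1.0×, binding for 10 minutes and keeping the supernatant to see where the DNA goes.

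Once that works, I'll clean the rest the same way, drying for only about 30 seconds and eluting warm while the pellet is still glossy. If I want similar read counts, I should also rebalance by molarity, since equal mass gives nine times as many 1 kb molecules as 9 kb ones.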